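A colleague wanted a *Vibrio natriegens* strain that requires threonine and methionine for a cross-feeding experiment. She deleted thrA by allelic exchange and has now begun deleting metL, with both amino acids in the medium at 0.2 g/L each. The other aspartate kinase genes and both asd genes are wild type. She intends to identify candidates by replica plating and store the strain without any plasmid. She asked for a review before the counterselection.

Her plan is sound. Deleting aspartate kinases in this species becomes a problem when the edit removes the last activity feeding diaminopimelate (DAP) synthesis. Added DAP does not appear to rescue such cells, so a complementing gene must be present beforehand. Her strain keeps its other aspartate kinases and both Asd enzymes, and will go on making DAP for its wall.

What it loses is the homoserine dehydrogenase activity of the bifunctional ThrA and MetL proteins. That creates a need for threonine and methionine, which the medium can meet. She should continue as follows.

1. Grow the metL integrants without selection for the exchange vector, in salt-supplemented medium containing threonine and methionine at 0.2 g/L each. This allows the second crossover while feeding any new double mutants.
2. Counterselect on plates with the same supplements, and streak the survivors to single colonies. Some will have reverted to intact metL, as is normal in allelic exchange.
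3. Replica plate onto salt-containing minimal medium with and without the two amino acids, including the wild type as a control. Candidates should grow only on the supplemented plate. This screen is valid because no complementing gene masks the requirement.
4. Amplify both loci with primers outside the homology arms, and sequence the products to confirm the deletions.
5. Check that the exchange vector is gone by testing for antibiotic sensitivity and by PCR for its backbone.
6. Wash the cells and repeat the growth test in liquid minimal medium. Washing matters because carried-over amino acids could later be mistaken for cross-feeding.
7. Freeze a verified clone from a supplemented culture, and record its requirements with the stock.

Neither DAP nor a helper plasmid is called for, and she can start the counterselection as planned.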